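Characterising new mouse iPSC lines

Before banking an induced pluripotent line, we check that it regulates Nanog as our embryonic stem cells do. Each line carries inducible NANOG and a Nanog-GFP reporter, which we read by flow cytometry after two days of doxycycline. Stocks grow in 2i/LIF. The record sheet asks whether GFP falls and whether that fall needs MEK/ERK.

1. Move test cultures into serum/LIF with 1 µM PD0325901 alone for two passages. In mouse ESCs this sustains ERK suppression, whereas the CHIR99021 in 2i revives phospho-ERK from about 8 hours after feeding, even without induction.

2. Measure GFP with and without doxycycline in both media, confirming induction. Record dependence if repression persists in 2i but disappears with PD alone, as expected of ESCs. Using only 2i would mislabel such lines.

3. Blot phospho-ERK and total ERK throughout both feeding intervals, because ESC findings vary between labs and iPSCs may differ.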